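What colour is a Pseudomonas aeruginosa colony? On one selective agar, the official answer is blue-green. Filter wastewater onto it, however, and most true colonies come up with a brown tinge, so an obedient counter misses them. It works better to admit brown colonies and then restreak the candidates to weed out impostors.

Whenever the ideal specimen becomes the entry requirement, a whole class of real ones can go uncounted.

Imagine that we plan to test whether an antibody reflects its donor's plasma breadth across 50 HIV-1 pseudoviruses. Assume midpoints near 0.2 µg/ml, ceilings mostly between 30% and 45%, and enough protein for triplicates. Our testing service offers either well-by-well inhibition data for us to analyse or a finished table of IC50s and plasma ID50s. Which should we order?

The table has an entry requirement too, and incomplete responses cannot meet it. Reaching 50% corresponds to being blue-green, and our low curves are the brown colonies. They would be listed as resistant, and we would wrongly dismiss the antibody as too narrow to be relevant.

Order the well data, because an antibody can have the plasma's specificity and still level off below half. Fit free plateaus, and read sensitivity and potency at 20% absolute inhibition throughout. A wider gate can admit impostors, and since ours come from noise, control antibodies take the place of restreaking. An irrelevant one should give no IC20, and weak ones should not become broad. Once they pass, test whether IC20 falls as plasma ID50 rises.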